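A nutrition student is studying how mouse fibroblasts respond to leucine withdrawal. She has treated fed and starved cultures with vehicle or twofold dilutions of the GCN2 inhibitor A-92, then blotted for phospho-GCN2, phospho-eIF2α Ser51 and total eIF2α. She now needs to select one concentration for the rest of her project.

**Most people would first look for phospho-GCN2 to disappear. Why can that mislead?**

Autophosphorylation (Thr899 in human numbering) can persist after A-92 has blocked eIF2α phosphorylation. She could overdose her cells or wrongly declare the drug inactive.

**Which concentration should she select?**

She should take the lowest that prevents starvation from raising the phosphorylated-to-total eIF2α ratio without increasing that ratio in fed cells, even if phospho-GCN2 remains strong.

**Can she assume this applies to her fibroblasts?**

No. Findings differ between laboratories, so she should confirm that starved GCN2-deficient cells show comparable suppression.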